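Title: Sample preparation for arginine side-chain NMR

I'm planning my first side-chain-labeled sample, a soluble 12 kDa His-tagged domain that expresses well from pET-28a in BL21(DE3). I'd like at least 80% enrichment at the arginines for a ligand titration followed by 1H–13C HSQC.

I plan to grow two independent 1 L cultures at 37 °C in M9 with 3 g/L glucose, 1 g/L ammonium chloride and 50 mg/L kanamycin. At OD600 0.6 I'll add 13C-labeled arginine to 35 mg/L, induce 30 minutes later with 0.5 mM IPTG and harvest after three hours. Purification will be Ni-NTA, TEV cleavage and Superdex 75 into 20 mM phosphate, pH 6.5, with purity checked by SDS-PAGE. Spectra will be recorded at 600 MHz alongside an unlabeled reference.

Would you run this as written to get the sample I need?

A pure protein with a clean HSQC could still be well below 80% enrichment, because neither the gel nor the unlabeled reference measures the labeled fraction accurately. Two cultures would simply reproduce the shortfall. So we need to follow where the arginine goes.

BL21(DE3) makes its own arginine from unlabeled glucose. Supplied arginine inhibits the first enzyme of that pathway, so we do not necessarily need an auxotroph, but the inhibition lasts only while the supply does. We are adding 35 mg/L, or roughly 0.2 mM, and all new cellular protein draws on it. As a rough estimate, growth from OD 0.6 to between 2 and 2.5 adds 0.5 to 0.8 g of dry mass per liter. At roughly 5% arginine, that consumes 25 to 40 mg before we allow for polyamine synthesis or breakdown. Some is spent in the half hour before induction, and we have less still if the weighed material is the hydrochloride. The label could therefore run low while our domain is still accumulating, and the remaining protein would be made with unlabeled arginine.

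Scrambling is less worrying. Arginine breakdown through the succinyltransferase pathway rises mainly under nitrogen limitation, and 1 g/L ammonium chloride should cover this short growth. Any carbon released would also be heavily diluted by glucose. Leaky expression before labeling should contribute little with the T7lac promoter in glucose medium. Finally, a 12 kDa domain is comfortable at 600 MHz, and carbon-bound protons do not exchange away at pH 6.5, although similar arginine signals may overlap.

I would make one change and add one check. We should raise the labeled arginine to roughly 200 mg/L, keeping the same timing, and measure enrichment by intact mass spectrometry against the unlabeled protein before starting the titration. I am fairly confident that 35 mg/L leaves too little margin for a dependable 80%, although it might suffice if growth slows sharply after induction. The rest can run as written.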